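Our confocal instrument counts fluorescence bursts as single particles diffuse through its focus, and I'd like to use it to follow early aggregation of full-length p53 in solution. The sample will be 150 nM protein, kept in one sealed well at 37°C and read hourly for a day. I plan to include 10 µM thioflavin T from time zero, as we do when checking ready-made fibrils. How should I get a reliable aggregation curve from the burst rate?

Settle the dye concentration first. Your fibrils are already assembled, but this p53 must assemble in the dye, and 10 µM can inhibit that whichever detector you use. Try 1 µM, recording for longer if bursts are scarce. That figure comes from surface imaging, so validate it on your instrument. Incubate wells with 0, 0.5, 1, 5 and 10 µM, give them identical final dye levels, and compare burst frequency and brightness. Choose the minimum that yields detectable bursts and agrees with the well incubated without dye, then plot blank-subtracted burst rate against time.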